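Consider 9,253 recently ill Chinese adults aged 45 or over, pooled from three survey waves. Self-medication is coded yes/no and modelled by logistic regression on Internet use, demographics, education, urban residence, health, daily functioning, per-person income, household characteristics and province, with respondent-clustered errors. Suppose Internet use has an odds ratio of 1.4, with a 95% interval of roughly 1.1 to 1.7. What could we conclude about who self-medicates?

An odds ratio of 1.4 is easier to judge as a probability. If roughly 45% of comparable non-users self-medicate, it implies about 53% of users, with the interval spanning about 47% to 58%. Neither group is near a ceiling, but with an outcome this common, 40% higher odds means only about 18% higher probability.

One concern is that Internet use travels with education, income and urban residence, so the model might struggle to separate them. However, that overlap is already reflected in your interval, which implies a standard error near 0.11 on the log odds scale. If roughly 5% to 10% of respondents are online, we would expect about 0.07 to 0.10 even with uncorrelated predictors and independent observations. There is therefore little sign of severe inflation. The error would have to reach about 0.17 for the interval to include one, and your 500 to 900 or so user observations evidently supply enough independent variation. Clustering already allows for people appearing in several waves.

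Unmeasured differences matter more for interpretation. People inclined to manage their own health may both go online and buy their own medicines, and a modest association could partly reflect that. This limits a causal claim without undoing the description of who self-medicates.

You can conclude that, among recently ill Chinese adults aged 45 or over, Internet users are modestly more likely to self-medicate than non-users with similar measured characteristics. Their odds are about 40% higher, plausibly 10% to 70%, or roughly eight percentage points at the baseline assumed above.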